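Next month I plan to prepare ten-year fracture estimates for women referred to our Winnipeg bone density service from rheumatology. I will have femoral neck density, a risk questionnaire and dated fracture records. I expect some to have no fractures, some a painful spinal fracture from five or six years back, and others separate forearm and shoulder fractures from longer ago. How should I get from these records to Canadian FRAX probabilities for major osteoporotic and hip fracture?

Ticking "prior fracture" won't be enough. In Manitoba referrals, major osteoporotic fractures run about 30% above prediction after an old clinical vertebral fracture or multiple fractures, and hip fractures about 70% above after multiple fractures. That is probably because a yes/no answer carries neither site nor number.

So I need a count for each woman. I'll include clinically diagnosed, low-trauma fractures and leave out the skull, cervical spine, hands, ankles and feet. Anyone with a fracture in the past two years needs separate assessment.

Then I'll run FRAX with neck density and prior fracture entered. A clinical vertebral fracture means multiplying major fracture probability by 1.3. Two or more fractures mean multiplying major fracture probability by 1.3 and hip probability by 1.7. For women with both histories, I'll try 1.3 just once and check calibration. A lone hip fracture gets no multiplier, though guidelines often call it high risk anyway.

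A forearm-and-shoulder patient scoring 17% and 2% would move to about 22% and 3.4%. I'll assign risk categories after adjusting.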